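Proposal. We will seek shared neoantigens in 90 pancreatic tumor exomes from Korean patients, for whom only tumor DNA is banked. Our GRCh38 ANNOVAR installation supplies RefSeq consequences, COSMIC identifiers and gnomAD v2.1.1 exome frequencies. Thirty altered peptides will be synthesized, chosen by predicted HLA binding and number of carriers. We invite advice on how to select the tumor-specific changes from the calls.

Review. With no normal sample, "specific to the tumor" will have to mean "not known from the population". Any category defined by exclusion inherits the holes in the reference used to define it. Ranking by prevalence then brings the worst mistakes to the top, since the commonest overlooked items occur most often.

If you simply use the installed frequencies, inherited alleles without a record will look like ideal shared targets. You would be paying to synthesize peptides from the patients' normal proteins. Even alleles present in most East Asians can be absent from that annotation, probably for technical reasons such as liftover and indel calling. Updating to v4.0 can increase removals by about a quarter at a 5% cutoff.

Write the selection step so that an empty field never counts as evidence of rarity. Annotate normalized variants with current ancestry-matched frequencies, and reject those exceeding 5% in any one of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Korean panel. Screen the shortlist against a further Korean resource. Then flag each candidate for which more than half the carriers have allele fractions of 40–60%, keeping plenty of reserves, since nearly half may be flagged. Before synthesis, seek the finalists in an independent series with paired normal tissue to establish that they arise somatically.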